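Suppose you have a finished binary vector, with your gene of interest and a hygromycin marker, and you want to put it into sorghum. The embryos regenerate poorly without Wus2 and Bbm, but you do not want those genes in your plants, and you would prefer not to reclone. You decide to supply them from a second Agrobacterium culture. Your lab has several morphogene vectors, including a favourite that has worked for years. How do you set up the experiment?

Begin by asking which cell has to respond. In this method, altruistic transformation, the plant you want comes from a cell that received only the trait. It depends on WUS protein made by a neighbour, so that neighbour must make plenty.

Your favourite vector may drive Wus2 with the weak, auxin-inducible Axig1 promoter. That works when the producing cell itself regenerates, but here it can give you nothing, however many embryos you add. Choose a vector with the strong maize PLTP promoter on both Wus2 and Bbm. Having it on Bbm alone appears insufficient. The direct sorghum evidence is thin, although maize work agrees, and you can check by running both vectors side by side.

Now for the bench work. Use thymidine-auxotrophic LBA4404 with an accessory virulence plasmid. Bring each culture to OD550 0.7 with 200 µM acetosyringone and 0.005% Silwet, and mix nine parts trait to one part morphogene. Infect embryos of 1.5–2 mm for five minutes, keeping each culture alone as a control. Co-cultivate for seven days in darkness at 24°C, and rest for another seven. Mature on 20 mg/L hygromycin until shoots form, then root without selection.

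Next, run PCR for the trait, marker and morphogenes. Up to a fifth of your plants may be escapes, and a third to a half of the trait-positive ones will carry morphogenes. Discard both groups. Compare plants from the same embryo by adaptor-ligation PCR of the T-DNA junctions, with wild type to show background bands, because counting plants can more than double your apparent events.

How many embryos do you need? Divide your target by about 0.1 independent, morphogene-free events per embryo, then double it. Other genotypes and traits may give less, so revise after your first batches. Finally, remember that early fluorescence shows only delivery. If embryos glow but trait-bearing shoots never come, look again at Wus2 expression.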